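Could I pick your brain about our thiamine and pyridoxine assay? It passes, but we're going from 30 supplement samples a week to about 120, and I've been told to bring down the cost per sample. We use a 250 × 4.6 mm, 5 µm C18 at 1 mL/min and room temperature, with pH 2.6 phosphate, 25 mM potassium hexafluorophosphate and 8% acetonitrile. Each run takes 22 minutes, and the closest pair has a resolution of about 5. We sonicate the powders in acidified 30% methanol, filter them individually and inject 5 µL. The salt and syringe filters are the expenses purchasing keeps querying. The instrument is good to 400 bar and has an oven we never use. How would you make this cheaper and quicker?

I'd move to a shorter, narrower column and centrifuge instead of filtering. A resolution of 5 is more than you need, and you can trade the surplus for time and salt.

Try a 100 × 3.0 mm column with the same C18 chemistry in 3 or 3.5 µm, at 0.6 mL/min with the eluent unchanged. Expect runs of just over 6 minutes, resolution around 3.5 to 4 and pressure comfortably within your limit. Eluent use falls from 22 mL to under 4 mL, saving over 80% of the salt, and 120 injections take about 13 hours instead of 44. Set the oven to 30 °C for steady retention. Going to 35 or 40 °C may save more time, but check the closest pair.

The catch is your 30% methanol extract, which can distort early peaks on a small column. Inject 1 to 1.5 µL, or dilute fourfold with mobile phase and keep 5 µL. If your instrument has wide tubing or a large flow cell, a 100 × 4.6 mm column at 1.4 mL/min is more forgiving and just as quick, and still saves 60%.

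Spin the extracts at 10,000 g or more for 5 to 10 minutes and transfer the supernatant without disturbing the pellet. Fit a 0.5 µm inline filter to catch stray fines, since settling or careless transfer can soon block a column. Compare centrifuged and filtered results for each product type, keeping syringe filters for any that stay cloudy. Sonicate in batches and use amber vials, because pyridoxine is light sensitive.

I'd leave the salt concentration alone, as lowering it changes selectivity for little further saving. At a few millimolar, even tiny methanolic injections may also give distorted peaks that vary between runs, despite adequate retention. The safe minimum depends on the method, so if you must cut it, dilute with mobile phase and overlay six injections of your strongest extract to check the shapes. Make only the eluent you need, because hexafluorophosphate slowly hydrolyses in acid. Perchlorate is usually cheaper, but would mean redevelopment.

Before switching, run both methods on your most complex supplements and document resolution of at least 2, recovery, precision and stability over the longer sequence. Check especially that late ingredients, such as riboflavin, don't emerge in subsequent injections.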